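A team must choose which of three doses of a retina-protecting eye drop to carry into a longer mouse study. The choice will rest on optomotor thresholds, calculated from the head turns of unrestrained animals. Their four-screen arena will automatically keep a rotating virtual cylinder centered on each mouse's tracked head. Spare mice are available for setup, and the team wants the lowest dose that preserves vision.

**1. What is wrong with the usual instant recentering?**

Mice appear agitated, and sometimes jerks and cylinder shifts feed each other. This disturbs the behavior behind the dose choice, although threshold bias is unproven.

**2. What triggers it?**

The rapid shift probably does, but tracking errors might instead. Smoothing softens either.

**3. What should the team do?**

Averaging the position that centers the cylinder works, though better tracking might too. Try 20 frames, lengthen the window with live mice until the loops cease, and use that window at every dose.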